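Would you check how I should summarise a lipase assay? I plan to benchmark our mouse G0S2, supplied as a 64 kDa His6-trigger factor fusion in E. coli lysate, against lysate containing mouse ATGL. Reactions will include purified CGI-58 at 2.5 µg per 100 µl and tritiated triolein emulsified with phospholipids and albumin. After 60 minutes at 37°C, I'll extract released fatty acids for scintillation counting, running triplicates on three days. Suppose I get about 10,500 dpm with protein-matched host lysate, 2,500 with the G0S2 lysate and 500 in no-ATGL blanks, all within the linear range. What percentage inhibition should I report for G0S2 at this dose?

First we subtract the blank, leaving 10,000 dpm for the control and 2,000 with G0S2. Both are in the linear range, so exhausted triolein or saturated albumin shouldn't be compressing the difference.

Next we consider trigger factor, which supplies roughly 52 of the fusion's 64 kDa. Could it inhibit by itself? Our CGI-58 is roughly 0.6 µM, and a few micrograms of fusion per reaction would be similar. Trigger factor binds mainly unfolded chains, weakly and transiently, so it is unlikely to sequester most of a folded activator or lipase at those levels. Triolein is typically hundreds of micromolar or more, and albumin is far more abundant than the fusion, so substrate masking by the tag is also unlikely. The host lysate controls for general bacterial effects, though it contains less trigger factor. A tag-only lysate would close that gap, but G0S2 is an established, potent ATGL inhibitor and much the likelier cause of a fivefold drop.

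So we calculate 100 × (1 − 2,000/10,000) and report 80% inhibition of CGI-58-stimulated ATGL activity by the G0S2 fusion lysate, relative to protein-matched host lysate. We should state the dose as lysate protein per reaction.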